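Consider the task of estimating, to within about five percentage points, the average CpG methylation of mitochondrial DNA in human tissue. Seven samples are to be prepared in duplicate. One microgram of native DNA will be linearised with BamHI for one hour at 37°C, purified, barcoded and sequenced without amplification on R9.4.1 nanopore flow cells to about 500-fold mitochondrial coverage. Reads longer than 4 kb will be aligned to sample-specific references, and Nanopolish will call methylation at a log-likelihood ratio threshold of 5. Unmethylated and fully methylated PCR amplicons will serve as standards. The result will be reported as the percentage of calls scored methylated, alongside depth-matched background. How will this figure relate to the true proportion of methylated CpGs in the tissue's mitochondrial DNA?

The first thing I would ask is whether the strict threshold could hide partial methylation. Each call concerns one molecule, so a site methylated in 20% of copies gives a mixture of methylated and unmethylated signals, with no need to resolve a faint intermediate one. A threshold of 5 discards many ambiguous calls, but that biases the percentage only if the two states are discarded unequally. Even a twofold disadvantage for methylated calls would turn a true 2% into about 1%. The true level would have to approach 10% for that to break your tolerance, and your methylated standard would help reveal poor detection.

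False positives push the other way. Sequence-dependent miscalls should give a floor of roughly a percent or less, which your unmethylated amplicons measure. Methylated nuclear copies of mitochondrial sequence could add a little, but they are heavily outnumbered, and the length filter removes many of them.

Your figure should therefore match the true average well within five percentage points, provided the denominator is confident calls only. Human mitochondrial DNA carries very little CpG methylation, so I would expect roughly 0–2%, close to background and probably a slight overestimate. Report such a result as an upper bound, since it cannot distinguish trace methylation from none.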